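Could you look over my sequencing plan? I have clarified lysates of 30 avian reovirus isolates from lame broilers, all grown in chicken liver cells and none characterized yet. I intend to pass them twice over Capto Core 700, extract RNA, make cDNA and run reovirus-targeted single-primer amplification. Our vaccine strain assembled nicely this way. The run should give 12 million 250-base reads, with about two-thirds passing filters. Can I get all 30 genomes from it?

Deplete chicken rRNA before you make cDNA. Otherwise, expect field isolates to give only about 1–5% viral reads. The resin traps molecules below roughly 700 kDa, so large host RNAs probably stay with the virions, and amplification is too unselective to compensate. A culture-adapted vaccine strain can hide this.

Keep both resin rounds and extract the unbound fraction. Hybridize DNA probes against chicken 18S, 28S and mitochondrial RNAs, digest with RNase H, remove the probes with DNase I, and clean up with beads. Then continue as planned. This usually brings the viral share above half.

For 200× depth, reads per isolate = 200 × 23,500 / (read length × passing fraction × viral fraction). You have 400,000 each. At 2% viral you would need 1.4 million. With depletion, a cautious 10% for uncharacterized isolates requires 280,000, so all 30 should fit.

These shares rest on limited evidence, so first map a small pilot to chicken and virus. After removing host reads and assembling, check coverage on all ten segments.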